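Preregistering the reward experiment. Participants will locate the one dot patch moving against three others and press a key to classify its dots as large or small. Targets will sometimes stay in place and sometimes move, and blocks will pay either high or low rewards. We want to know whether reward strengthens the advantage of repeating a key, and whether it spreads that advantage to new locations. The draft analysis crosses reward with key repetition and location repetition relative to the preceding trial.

1. Register lags 2 to 8 as well as lag 1. In sparse colour pop-out, older responses help at changed locations even though the latest one barely does. Motion search might share this pattern, in which case the draft would miss the spread we are asking about.

2. Specify the contrast. For each participant and reward level, take switch minus repeat reaction time where the current and earlier target locations differ. Report group confidence intervals for lag 1 and the pooled older lags.

3. State the smallest meaningful benefit. Retain location specificity only if both intervals exclude it, since nonsignificance alone does not show absence.

4. Otherwise, commit to three accumulation models using the full history. Each response leaves a fading shift in starting point at the target's location only, everywhere equally, or decreasingly with distance. Compare AIC with identical colour and position rules, so that differences reflect response transfer.

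5. Test reward effects on the selected model's parameters, so that strength and spread are not confused.

Replace the single-lag draft with these steps before submitting the registration.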